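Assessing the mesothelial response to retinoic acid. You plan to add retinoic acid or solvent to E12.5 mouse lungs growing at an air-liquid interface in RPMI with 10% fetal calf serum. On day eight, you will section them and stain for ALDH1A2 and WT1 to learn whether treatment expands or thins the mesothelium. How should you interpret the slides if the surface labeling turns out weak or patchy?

Do not blame the treatment or your technique yet. Both markers depart from their in vivo patterns in control explants this old, although the extent has not been measured.

Process several solvent-only explants alongside uncultured E14.5 and age-matched lungs, stain them together, and score blind. If E14.5 pleura is unlabeled, troubleshoot the staining. If the older lungs resemble the explants, suspect age. Accept only markers that label the lining in both explants and uncultured lungs.

Shorter culture is worth trying but unproven. Without reliably identifiable mesothelium in controls, study the layer in uncultured lungs instead.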